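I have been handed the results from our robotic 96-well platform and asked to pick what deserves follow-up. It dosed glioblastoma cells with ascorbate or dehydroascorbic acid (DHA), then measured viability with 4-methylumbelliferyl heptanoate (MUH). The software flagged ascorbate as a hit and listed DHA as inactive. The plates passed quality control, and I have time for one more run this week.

DHA's inactive label rests entirely on esterase activity. In glioblastoma cells, that signal can hold steady under DHA while cell protein falls by up to about half, and automation offers no protection. Confirming ascorbate alone would leave the doubtful result untested.

I will rerun DHA, read MUH, then fix those wells and stain their protein with sulforhodamine B, counting cells in parallel wells. I will compare blank-subtracted percentages of control at every dose, since the gap is unmeasured on our platform. If protein and counts both drop, DHA gets relabeled as active.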